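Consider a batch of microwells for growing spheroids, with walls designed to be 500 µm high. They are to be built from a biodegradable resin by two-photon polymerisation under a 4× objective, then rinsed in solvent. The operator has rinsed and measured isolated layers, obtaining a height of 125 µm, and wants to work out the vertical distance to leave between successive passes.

Let N layers of height h lie s apart. They span H = (N − 1)s + h and overlap whenever s < h. However, exposure fades away from focus. If only a central thickness c cures strongly, surviving the rinse requires s ≤ c. This mechanism is inferred, but the usable spacing can be around h/5, here 25 µm. Measuring h does not reveal that limit, and stronger or slower exposure cannot be trusted to widen it. Therefore, rinse full-height blocks spaced at 10–100 µm, select the greatest s reliably giving undistorted blocks near design height, and economise through scan speed.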